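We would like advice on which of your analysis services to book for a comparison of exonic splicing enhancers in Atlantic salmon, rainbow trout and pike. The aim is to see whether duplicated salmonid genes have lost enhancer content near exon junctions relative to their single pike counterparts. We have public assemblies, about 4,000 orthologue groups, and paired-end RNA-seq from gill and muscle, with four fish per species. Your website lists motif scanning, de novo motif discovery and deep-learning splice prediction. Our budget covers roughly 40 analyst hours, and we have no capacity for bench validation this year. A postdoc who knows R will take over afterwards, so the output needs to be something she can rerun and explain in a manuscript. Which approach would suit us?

Book motif scanning. It tests your hypothesis directly, fits within 40 hours and is easy to rerun in R. De novo discovery would give candidates you cannot validate, and deep-learning scores are harder to interpret as enhancer loss.

Ask for human RESCUE-ESE hexamers, with those shared with zebrafish as a sensitivity check. The full zebrafish list is C-rich, unlike typical enhancers, and may hide enrichment near junctions. Neither replacement is validated in your species, so have the analyst check that both favour the amino acids enriched near your junctions.

Compare each duplicate with its matching pike exon over roughly 50 bases from each junction, excluding the splice sites themselves. Use synonymous shuffles as a conservative secondary control for protein sequence and composition, and bootstrap by orthologue group, because salmon and trout share the duplication.

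Use the RNA-seq to confirm junctions and select constitutive exons. Request per-exon tables and a documented Biostrings script, and reserve about a third of the hours for matching exons.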